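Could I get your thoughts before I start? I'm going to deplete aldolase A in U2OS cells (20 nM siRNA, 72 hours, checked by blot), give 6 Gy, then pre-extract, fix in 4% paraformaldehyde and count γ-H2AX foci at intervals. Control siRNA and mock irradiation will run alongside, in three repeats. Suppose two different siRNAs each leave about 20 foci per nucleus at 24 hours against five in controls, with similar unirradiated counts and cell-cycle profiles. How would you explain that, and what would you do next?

My first reading is that cells short of aldolase A repair double-strand breaks more slowly. A dose of 6 Gy makes roughly 200 breaks per cell, so the controls have cleared nearly all of theirs, while depleted cells retain about four times as many foci.

What could undo that? An off-target effect is unlikely to be shared by two different siRNAs. More replicating or G2 cells could inflate the counts, but the cell-cycle profiles match. Spontaneous damage should have shown up in the unirradiated cells, and apoptosis tends to give ring-like or pan-nuclear staining that is easy to distinguish from foci.

Next I'd compare your early time points to confirm similar initial damage, and use a neutral comet assay to follow rejoining directly. Then I'd rescue with siRNA-resistant wild-type or catalytically inactive aldolase A, measuring ATP alongside, to ask whether its enzyme activity is needed. End-joining and homologous recombination reporters would identify the pathway.

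Those experiments would work out the mechanism. The straightforward reading holds: depleting aldolase A impairs the resolution of radiation-induced damage.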